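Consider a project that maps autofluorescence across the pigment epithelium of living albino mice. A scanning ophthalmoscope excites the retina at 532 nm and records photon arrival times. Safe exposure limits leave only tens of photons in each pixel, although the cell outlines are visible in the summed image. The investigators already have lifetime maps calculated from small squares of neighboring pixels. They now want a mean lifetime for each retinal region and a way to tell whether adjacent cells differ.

Pool the photons within each cell, fit once per cell for regional lifetimes, and compare neighboring cells by their phasor coordinates. Expect longer lifetimes than the existing maps show. A small pixel kernel catches few late photons, which may cause its fit to understate the slow tail. That explanation is untested in the retina, and findings vary between laboratories, so establish the offset in your own mice.

1. Outline cells in the clearest channel, smoothing only the image used for outlining. Align any dimmer channels by their vessels and reuse the mask.
2. Discard incomplete cells and one-pixel borders, then add the raw histograms inside each outline.
3. For cells with at least 300 photons, fit two exponentials by maximum likelihood. Calculate τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1, and average by region.
4. Convert each cell's histogram h(t) to g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the laser repetition rate. Compare neighbors on these coordinates. Individual amplitudes and component lifetimes repeat poorly even after pooling, so reserve them for image averages.
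5. Subtract each cell's average kernel lifetime from its pooled lifetime, and report the paired differences. Passing the photon threshold with reduced χ² near 1 does not make the two estimates interchangeable.
6. Randomly thin the cell histograms to kernel-level counts and refit. A fall in τm supports the photon explanation. Try Bayesian fitting as well, because the offset can depend on the estimator.
7. Assess repeatability between forward and backward scans and between sessions. Cell values should survive a one-pixel mask shift and lose their agreement after a 90° rotation.

Use one method for every region being compared, and base the sample size on variation between animals.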